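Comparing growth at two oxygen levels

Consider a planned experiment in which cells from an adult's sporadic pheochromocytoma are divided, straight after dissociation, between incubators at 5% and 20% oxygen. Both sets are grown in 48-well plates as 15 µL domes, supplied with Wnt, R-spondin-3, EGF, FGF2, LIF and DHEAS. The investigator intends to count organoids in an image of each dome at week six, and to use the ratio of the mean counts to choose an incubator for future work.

The ratio is useful only if both counts include all the organoids. First platings of this tumour produce organoids outside the dome, typically from two weeks or later, whereas cells within it often contract into a dense cluster. The share missed by a dome image is unknown and cannot be assumed equal in the two conditions, so it need not cancel in a ratio.

Image complete wells at 4×, spanning the floor and dome depth, at plating and then weekly. Apply the same size threshold to both conditions and omit aggregates present at the start. For each well, calculate:

Organoid count = outside organoids + inside organoids.

Divide the mean count at 5% oxygen by the mean at 20%. Report the two components as well, and list dense clusters separately.

Feeding must preserve the objects being counted. In both conditions, withdraw medium gently from a clear position and inspect it before discarding. Any final harvest should take the medium, a floor rinse and the dome, retaining clusters as well as organoids. Choose the incubator from the whole-well comparison.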